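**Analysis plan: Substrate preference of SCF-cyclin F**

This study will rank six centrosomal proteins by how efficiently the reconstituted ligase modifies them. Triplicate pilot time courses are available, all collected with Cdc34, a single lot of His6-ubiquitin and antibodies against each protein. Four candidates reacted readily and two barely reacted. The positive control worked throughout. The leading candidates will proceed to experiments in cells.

We will base the ranking on new reactions with untagged ubiquitin. The His6 form can selectively suppress a good substrate, even when reagents are uniform and the positive control succeeds. Candidates will be ordered by the initial ligase-dependent slope of 1 − U(t)/U(0), where U is the unsaturated, unmodified band.

Because evidence for this bias is slim, we will also test both weak candidates and one strong candidate with each ubiquitin under otherwise identical conditions. Improvement confined to weak candidates will mark the pilot as biased. No candidate will be excluded on pilot data.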